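Someone imaging young mouse cortex each day would naturally assume that a fluorescent spot in a new place marks a new synaptic terminal. But existing spots move, and each relocation gets scored as a loss and a gain. Whenever we accept every mismatch as an event, ordinary objects swell the tally. Keep that in mind for this choice.

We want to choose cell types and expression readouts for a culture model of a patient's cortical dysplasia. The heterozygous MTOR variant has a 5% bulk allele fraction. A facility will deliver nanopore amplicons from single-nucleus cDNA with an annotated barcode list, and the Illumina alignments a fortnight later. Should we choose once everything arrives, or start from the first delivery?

An old spot could pass for a new one, and here a normal nucleus can pass for a mutant, possibly through PCR chimeras or misread tags. We might spend months modelling an unaffected cell type. The microscopist needs faster imaging, whereas we need separate evidence that each molecule existed.

So wait. Valid barcodes and consensus calling can still yield far more than the expected 5–10% mutants. Make a strict set in which every molecule's barcode and unique identifier appear together in the Illumina MTOR alignments, and choose cell types from it. Use barcode-only calls solely to find expression differences within those types. Should microglia remain positive, examine their DNA before excluding them, because laboratories disagree about their involvement.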